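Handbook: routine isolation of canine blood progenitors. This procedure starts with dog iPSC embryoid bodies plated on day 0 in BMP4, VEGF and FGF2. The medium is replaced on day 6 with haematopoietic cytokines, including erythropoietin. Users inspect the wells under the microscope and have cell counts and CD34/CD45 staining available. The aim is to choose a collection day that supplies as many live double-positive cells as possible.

1. Schedule collection for day 7, about a day after round cells first appear. These apparently primitive progenitors are already emerging at the medium change and can vanish by day 9.
2. Stain sister wells daily on days 5–9, because evidence across lines is thin and wider intervals can skip the peak.
3. Choose the day that maximises viable cells multiplied by the CD34+CD45+ fraction. Floating cell numbers mislead, since later wells fill with erythroid cells.
4. Plate additional wells if you need more, because waiting loses the progenitors.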